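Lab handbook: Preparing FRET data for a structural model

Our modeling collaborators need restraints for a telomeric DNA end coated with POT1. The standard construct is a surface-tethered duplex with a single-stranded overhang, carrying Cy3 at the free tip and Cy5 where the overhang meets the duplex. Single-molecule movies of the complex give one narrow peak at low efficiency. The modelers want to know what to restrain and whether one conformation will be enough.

Before recommending a single extended conformation, repeat the measurement with the acceptor moved into the duplex. The tip could be folding back to a spot that the junction dye barely senses.

1. Make three constructs with the same tip donor, placing the acceptor at the junction, about four base pairs inside, and about eight inside. Image them under identical conditions. This step matters most, because four to five base pairs move a dye about 1.5 nm and nearly to the opposite helical face. With E = 1/[1 + (r/R0)^6], dye separation r, and a Förster radius R0 near 5.4 nm, just 2 nm separates efficiencies of 0.4 and 0.9.

2. Record bare DNA and the bound baseline for each construct, since each placement has its own expected values.

3. Use frames of 100 ms or shorter and inspect hundreds of traces individually. Subsecond spikes in a minority of molecules disappear in pooled histograms.

4. Report the fraction of traces that are dynamic, and compare their distributions across placements. Take kinetics from the widest reproducible range, which need not come from the deepest label. The highest FRET roughly locates the closest approach.

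5. Confirm that spikes survive washout of free protein and do not depend on its concentration, and that binding resists competitor DNA. Otherwise, protein exchange could explain them. Values above folded bare DNA argue against simple refolding, and labeled protein offers another check.

6. If excursions pass these controls, ask the modelers to include both extended and looped states. Keep restraints loose, because dye orientation and environment vary with position.

This approach rests on one protein–DNA system in vitro, so find the best placement empirically. If only junction data are available, supply an approximate tip-to-junction distance and state that looping toward other sites remains possible.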